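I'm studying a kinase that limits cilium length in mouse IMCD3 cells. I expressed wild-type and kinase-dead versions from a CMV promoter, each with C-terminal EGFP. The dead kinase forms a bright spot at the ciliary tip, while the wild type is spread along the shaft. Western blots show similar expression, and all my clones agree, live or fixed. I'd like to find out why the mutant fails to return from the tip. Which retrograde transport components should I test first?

Test the tag first. EGFP self-associates weakly, which could hold a fusion wherever it becomes concentrated. The active kinase might never reach that concentration, for instance if it inhibits its own delivery, so a tag artifact can appear in the mutant alone. Your blots don't measure concentration at the tip, and all your clones share EGFP.

1. Rebuild both kinases with an unrelated monomeric tag such as mCherry, keeping the promoter, linker and fusion position.
2. Compare all four constructs at similar expression, and confirm that the retagged wild type still limits length.
3. Plot intensity from base to tip, and calculate (tip − background)/(shaft − background) from mean intensities. Values near one mean no enrichment.
4. Ask whether mutant exceeds wild type under both tags, relative to variation between clones.

If it does, investigate delivery, retention and retrieval, imaging a transport marker such as IFT88 in a second color. If the spot disappears, report a likely tag artifact and leave it out of your model. Red proteins can also mislocalize, so settle any disagreement with monomerized EGFP.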